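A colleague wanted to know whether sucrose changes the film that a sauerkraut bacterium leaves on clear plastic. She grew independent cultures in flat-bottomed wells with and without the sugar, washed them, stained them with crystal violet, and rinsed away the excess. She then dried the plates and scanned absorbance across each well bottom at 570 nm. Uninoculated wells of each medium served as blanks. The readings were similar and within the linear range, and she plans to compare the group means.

Her plan suits the measurement. Similar crystal violet readings deserve a further check when they come from ethanol extracts, because a treatment can make the film hold back a larger share of its dye. In that case, one would elute the same wells again with 10% acetic acid and measure what the ethanol had missed.

Here the light passed through the stained film itself. Tightly held and loosely held dye were both in the beam, and there was no extraction whose efficiency could differ between groups. An acid elution would have no missing fraction to restore.

She should average the scan positions within each well, subtract the matching medium blank, and average any wells that share a culture and treatment. She can then estimate the difference between treatments with a confidence interval, using independent cultures as replicates. If the interval excludes a meaningful change, she can report comparable staining of the well bottoms. Her wording should refer to stained material, since crystal violet colors matrix as well as cells.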